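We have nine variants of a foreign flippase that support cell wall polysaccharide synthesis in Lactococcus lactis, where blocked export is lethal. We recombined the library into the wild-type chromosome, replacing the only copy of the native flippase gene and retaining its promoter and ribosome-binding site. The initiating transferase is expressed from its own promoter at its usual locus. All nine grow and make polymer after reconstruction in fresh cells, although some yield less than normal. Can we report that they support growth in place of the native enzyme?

A hasty verdict would dismiss the low producers as unlikely to survive normal pathway activity. That worry belongs to selections with an inducible initiating enzyme, where weak variants can pass even though a native-flippase control makes almost normal amounts of polymer. Your transferase was under its own promoter throughout, and each variant was at native dosage. They have already met the relevant demand, and reconstruction shows that the alleles are responsible.

Go ahead and report all nine as supporting growth, giving polymer per cell mass and colony size for each. You need no second background.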